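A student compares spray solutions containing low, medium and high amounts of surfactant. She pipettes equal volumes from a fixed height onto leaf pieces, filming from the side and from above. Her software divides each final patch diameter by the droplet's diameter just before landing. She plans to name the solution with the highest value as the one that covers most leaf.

**Why might her choice be wrong?** Pipetting can trap bubbles, especially at higher surfactant levels. They swell the airborne droplet without adding liquid, so her ratio can decline while wetted area increases.

**What should she calculate instead?** She should rank the equal-volume droplets by overhead area A, measured at a shared time after settling. For a dimensionless score, she should divide √(4A/π) by (6V/π)^(1/3), where V is liquid volume.

**How can she tell whether air is involved?** The evidence is only qualitative, so she should inspect her frames for bubbles and compare filmed diameters with the volume-derived one.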